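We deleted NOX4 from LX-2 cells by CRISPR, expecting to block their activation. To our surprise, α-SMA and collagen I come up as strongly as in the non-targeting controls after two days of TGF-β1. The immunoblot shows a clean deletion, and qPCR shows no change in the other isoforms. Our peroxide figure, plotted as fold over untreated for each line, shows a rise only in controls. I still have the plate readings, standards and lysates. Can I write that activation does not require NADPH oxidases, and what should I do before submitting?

A fold change of one arises whenever treated and untreated cells make equal amounts of peroxide, whether both make very little or both make a lot. The second case can follow NOX4 deletion: NOX1 keeps resting production above normal, with no change in its own expression, while its partner p22phox increases. Your figure and qPCR would look just as they do now.

Start with the saved readings, which could overturn your conclusion today. Convert them to amounts using the standards, then divide H₂O₂ by milligrams of protein and hours of collection. Plot both lines, untreated and after 24 hours of 2 ng/mL TGF-β1, on one unnormalised axis. Two low knockout bars indicate depletion. Two high ones point to a second producer.

Next, extend the qPCR to CYBA, which encodes p22phox, along with NOXO1, NOXA1, RAC1 and the partners of NOX2. Cover all NOX and DUOX isoforms, dismiss none that is detectable, and blot your lysates to verify changes.

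Then expose the knockout to about 2.5 µM diphenyleneiodonium, assaying peroxide after one day and markers after two. If both drop in viable cells, another oxidase is likely, although this compound hits other flavoproteins too.

For genetic proof, transfect the knockout with siRNA against the suspect, probably NOX1, alongside a non-targeting siRNA. Peroxide and marker induction must both decline. Transient silencing comes first because a permanent double mutant may not be recoverable. Finally, knock down each isoform alone and both together in parental LX-2 and another stellate line, to exclude an editing adaptation.

If everything agrees, report redundancy. For now, write only that NOX4 loss was insufficient to block activation.

Other groups' results are mixed, so treat this as something to verify in your cells. The causal role of p22phox is also unproven, and you could test it by returning the protein to control levels.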